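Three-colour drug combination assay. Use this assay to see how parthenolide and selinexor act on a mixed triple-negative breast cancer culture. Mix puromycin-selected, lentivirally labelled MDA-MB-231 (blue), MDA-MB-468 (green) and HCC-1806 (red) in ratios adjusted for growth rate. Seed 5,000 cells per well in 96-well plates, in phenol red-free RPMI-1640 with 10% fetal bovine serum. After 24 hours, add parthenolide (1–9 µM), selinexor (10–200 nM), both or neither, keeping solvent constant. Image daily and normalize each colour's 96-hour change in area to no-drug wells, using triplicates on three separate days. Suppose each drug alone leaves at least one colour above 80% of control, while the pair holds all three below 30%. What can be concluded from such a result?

Your signal starts as fluorescent protein inside each line and ends as a change in coloured area relative to untreated wells. Labelling and sharing a well could both alter growth, but each colour is compared with the same labelled line in the same mixture, so baseline differences largely cancel. What remains is that suppressing one line can free space for another, flattering its apparent resistance. That could matter in crowded controls, so check the daily images, but it is unlikely to create the whole gap between 80% and 30%. It would also work against suppression of all three by the pair.

Next, area can part company with cell number. Rounded cells cover less surface, detached cells leave the focal plane, and arrested cells may spread. Selinexor should not appreciably redistribute ordinary fluorescent proteins, which do not depend on XPO1 for export. Shape changes could shift the percentages, but mimicking this result in all three lines would require shrinkage or dimming obvious in your images. Because you subtract the starting area, a value between zero and 30% still represents net expansion, and only negative values indicate net loss.

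You can therefore conclude that, at those doses over 96 hours, the pair strongly suppresses expansion of all three lines in co-culture, whereas either drug alone leaves at least one largely unaffected. This does not itself establish killing or synergy. If the drugs spare different lines, complementary coverage could explain everything. If the same line stays above 80% with each drug at the matching doses, independent action predicts roughly 64% or more, so a value below 30% would suggest a greater-than-independent effect in that line. Use your per-colour dose matrix to distinguish these cases, and add a death marker if you want to claim cytotoxicity.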